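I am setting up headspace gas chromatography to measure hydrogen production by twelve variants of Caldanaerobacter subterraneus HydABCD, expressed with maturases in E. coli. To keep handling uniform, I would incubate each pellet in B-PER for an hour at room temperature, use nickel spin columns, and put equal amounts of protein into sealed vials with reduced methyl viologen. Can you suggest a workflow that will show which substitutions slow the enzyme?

Change the lysis step first. B-PER costs HydABCD most or all of its hydrogen evolution activity, even though protein still elutes from nickel. Your wild type could sit near the detection limit, leaving no room to recognise a slower variant. Moving to a dye assay won't rescue this, as hydrogen oxidation is also down by a factor of forty or more relative to sonication. The detergent could be harming the complex, or the enzyme could be oxidising or shedding cofactor during that hour without DTT and FMN.

For each litre of anaerobic culture, resuspend in 10 mL of nitrogen-saturated 50 mM Tris-HCl, pH 7.5, containing 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN. Add lysozyme and DNase I, then sonicate for 40 minutes at 20% amplitude in 5-second bursts with 5-second rests. Flush with argon at the pellet, suspension and extract stages.

Take the wild type through first and confirm a clear hydrogen peak. Then prepare all twelve variants with that same buffer, pulse programme and gas protection.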